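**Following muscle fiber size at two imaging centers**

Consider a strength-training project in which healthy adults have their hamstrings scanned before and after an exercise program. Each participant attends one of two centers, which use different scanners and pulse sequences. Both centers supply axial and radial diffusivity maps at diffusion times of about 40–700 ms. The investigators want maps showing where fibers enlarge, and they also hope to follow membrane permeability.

Radial diffusivity averaged over a large muscle is precise enough to support a free fit of the random permeable barrier model, whereas single voxels usually are not. Regional fits can therefore calibrate free diffusivity D0. Substituting axial diffusivity (AD) probably overestimates D0, depressing diameter and inflating permeability.

For each protocol separately, fit regional curves for D0, time scale τ and membrane density ζ. Calculate the cohort ratio of D0 to mean AD above 50 ms, and multiply each scan's mean AD by it. A ratio near 0.9 is expected, although that figure comes from one scanner without histology.

Hold D0 at this product and confine τ around the regional estimates. For every voxel, search 100 random dictionaries of 1,000 curves, with ζ of 0.1–3 and independent noise matching the data, and retain the median best match. Diameter equals 2√(D0·τ)/ζ.

Test the maps against ±10% shifts in D0, the regional fits and random draws, which themselves look realistic. Follow training through diameter, since constrained permeability mainly echoes AD and the τ limits.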